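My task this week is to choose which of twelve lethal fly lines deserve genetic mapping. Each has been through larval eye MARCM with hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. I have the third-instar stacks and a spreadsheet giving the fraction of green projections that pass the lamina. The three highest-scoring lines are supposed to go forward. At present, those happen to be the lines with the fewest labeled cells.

High scores from the sparsest clones suggest a constant extra count. Bolwig's nerve should be green despite Tub-Gal80, giving even clone-free samples one bundle through the optic stalk into the brain. Counting it inflates small samples most.

Before ranking, I will follow that bundle across the disc to the larval optic neuropil, drop it from numerator and denominator, and keep only axons traceable to green disc cells. Wild-type controls get the same treatment. Because this labeling is only thinly documented, I will also check unshocked larvae of the full genotype.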